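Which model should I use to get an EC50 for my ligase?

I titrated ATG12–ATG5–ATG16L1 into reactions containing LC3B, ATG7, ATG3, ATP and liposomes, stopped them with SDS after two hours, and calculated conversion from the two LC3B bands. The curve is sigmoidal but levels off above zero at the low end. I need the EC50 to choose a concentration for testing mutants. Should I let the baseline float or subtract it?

First rerun the titration and spin down the membranes before adding SDS, at roughly 180,000 × g for half an hour. Your fast band may include soluble LC3B AMPylated by ATG7. Productive reactions may consume this intermediate, so neither subtracting nor fitting a constant baseline reliably corrects the EC50.

Load matching proportions of pellet and supernatant, and calculate conversion as 100 × fast pellet band / summed LC3B in both. Include an ATG3-free tube, which preserves AMPylation, whereas omitting ATP abolishes both products. Then fit those values, letting the baseline float.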